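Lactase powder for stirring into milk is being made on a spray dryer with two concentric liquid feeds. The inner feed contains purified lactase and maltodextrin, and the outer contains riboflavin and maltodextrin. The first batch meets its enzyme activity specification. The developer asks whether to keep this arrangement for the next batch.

**1. What should the developer do?**

Keep lactase inside, and continue checking each batch's activity against the undried feed.

**2. When would that placement cause trouble?**

It can lower yield when the other feed carries a small, rapidly converted substrate, which probably diffuses into the wet core and reacts during drying. One would then start with substrate inside and enzyme outside.

**3. Why is this case different?**

Riboflavin is small, but lactase does not act on it. The enzyme first meets lactose in the milk, so no substrate can be spent in the dryer.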